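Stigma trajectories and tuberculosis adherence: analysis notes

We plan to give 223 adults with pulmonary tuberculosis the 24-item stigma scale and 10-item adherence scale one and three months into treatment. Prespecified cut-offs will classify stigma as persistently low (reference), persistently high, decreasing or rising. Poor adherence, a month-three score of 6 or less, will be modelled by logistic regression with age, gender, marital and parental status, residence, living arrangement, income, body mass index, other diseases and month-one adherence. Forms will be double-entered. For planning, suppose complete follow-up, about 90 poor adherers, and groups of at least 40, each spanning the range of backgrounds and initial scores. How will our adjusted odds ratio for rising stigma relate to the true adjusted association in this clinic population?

My first question is whether stigma group, month-one adherence and the background variables overlap so much that the model cannot separate them. That would require group membership to be nearly predictable from the covariates. Here every group has at least 40 people and spans the range of backgrounds and initial scores, so I expect only a modest loss of precision. Marital status, parenthood and living arrangement may well be correlated with each other, but that mainly blurs their own coefficients and does little to the stigma contrast.

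Next I count parameters. Three stigma contrasts and ten covariates come to roughly 13–18 terms, depending on coding, giving about five to seven poor adherers per term. Ordinary logistic regression at that size tends to push coefficients slightly away from zero, by roughly 10% on the log scale. A true odds ratio of 3 might therefore typically appear as about 3.3 or 3.4. Severe inflation would need nearly empty outcome cells, which are unlikely with groups this large and about 40% poor adherence overall.

I then compare that bias with sampling error. With perhaps 40–50 people in the rising group and a somewhat larger reference group, I would expect a standard error of roughly 0.45–0.5 for the log odds ratio. The 95% interval would extend by a factor of about 2.5 either way, which far exceeds the likely bias.

So I expect your adjusted odds ratio to be a reasonable estimate of the true adjusted association, slightly exaggerated on average and fairly imprecise. The planned model can stand, with Firth's penalised regression an easy check on the small bias. I would report it as the association between rising stigma and poor month-three adherence among patients with comparable starting adherence and backgrounds, remembering that with an outcome this common it will lie further from 1 than the risk ratio.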